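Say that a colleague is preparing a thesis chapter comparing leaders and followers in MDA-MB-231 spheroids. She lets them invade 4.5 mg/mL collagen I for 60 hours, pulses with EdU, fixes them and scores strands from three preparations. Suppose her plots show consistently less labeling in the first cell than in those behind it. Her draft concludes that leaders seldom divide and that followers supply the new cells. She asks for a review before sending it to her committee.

Her plots would support a conclusion about DNA synthesis, but the draft makes one about division. In this system, followers are enriched for S phase, yet cells move forward during G2 and leaders divide most often. Low EdU at the tip is therefore compatible with the opposite of her claim. Since the outcome varies between laboratories, she needs to establish it in her own cultures.

She should pulse with 10 µM EdU for 2 hours at 37 °C, fix at once in 3.7% formaldehyde and permeabilize with 1% Triton X-100. After detecting EdU, she should stain for phospho-histone H3. In each independent preparation, she should score up to eight cells from the tip, pooling ranks 5–8 and including enough strands to catch infrequent mitoses.

Matching profiles would justify her use of EdU. If the ratio of mitotic to EdU-positive cells rises tipward, she should rewrite the conclusion around phospho-histone H3. Until those counts exist, the chapter should say only that followers are more often synthesizing DNA.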